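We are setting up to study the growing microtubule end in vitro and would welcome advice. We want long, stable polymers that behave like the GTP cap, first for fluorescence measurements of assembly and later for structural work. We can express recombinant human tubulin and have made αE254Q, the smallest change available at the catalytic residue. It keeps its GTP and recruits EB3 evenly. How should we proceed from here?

Plan to use that protein as the minority ingredient in a blend with αE254N. Alone, Q outgrows wild type by over half, nucleates roughly threefold faster, curves and expands only about half as much as the best mimic. Your present checks detect none of this. N alone is slow and binds EB3 in patches.

1. Try 20% Q and 80% N at 10 µM tubulin with 1 mM GTP.
2. Film growth from seeds with about 40 nM labeled EB3, sampling closely between 5% and 30% Q. Include both unmixed mutants and isotype-matched wild type.
3. Describe speed versus Q fraction with a saturating exponential, and select straight, uniformly labeled polymers growing at wild-type speed.
4. Vary concentration C and fit v = (8 nm/13)(kon·C − koff). The on-rate should agree with wild type.
5. Challenge the blend on features you never adjusted, namely nucleation, persistence length and protofilament number in glycerol-free buffer.
6. Measure its incorporated ratio by mass spectrometry against known mixtures.

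For structures, omit EB3 and state that the geometry comes from a cap mimic.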